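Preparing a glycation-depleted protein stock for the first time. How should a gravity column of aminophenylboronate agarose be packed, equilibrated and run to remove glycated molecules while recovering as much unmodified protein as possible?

Collect the flow-through, since glycated molecules stay on the resin.

1. Pack a bubble-free 50% slurry, starting with 1 mL of resin per 2 to 5 mg of protein.
2. Equilibrate with 10 bed volumes of 50 mM HEPES, 150 mM NaCl, pH 8.5.
3. Exchange the protein into that buffer, removing Tris, glycerol and sugars, which compete.
4. Load up to half a bed volume and stop the flow for 20 minutes.
5. Wash with five bed volumes, pool fractions by A280, and promptly exchange into sugar-free storage buffer.
6. Elute separately with 200 to 400 mM sorbitol, then regenerate with 0.1 M acetic acid.

Pilot a small aliquot, checking depletion by intact MS. If glycation remains, repeat the pass. If recovery is poor, deliberately add 10 to 25 mM Tris to weaken nonspecific binding. Salt and magnesium may make an acidic protein stick, so in that case also pilot 100 mM ammonium acetate alone at pH 8.6, rechecking depletion. Native glycans can also bind.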